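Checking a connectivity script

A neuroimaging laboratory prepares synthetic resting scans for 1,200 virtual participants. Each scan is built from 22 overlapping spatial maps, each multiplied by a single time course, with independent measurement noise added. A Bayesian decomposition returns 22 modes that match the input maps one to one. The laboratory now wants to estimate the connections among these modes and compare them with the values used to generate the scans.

In real brains, a broad mode can blend several distinct signals, probably creating spurious edges. That is the reason to fit 100–150 modes with stochastic PROFUMO in large cohorts. Here each map was generated with exactly one time course, so extra modes would have no subcomponents to separate.

Keep the 22 modes. From each participant's correlation matrix C, compute P = inverse(C + 0.01I), where I is the identity, and then r_ij = −P_ij / sqrt(P_ii × P_jj). Compare these edges with the generating partial correlations, applying atanh to both.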